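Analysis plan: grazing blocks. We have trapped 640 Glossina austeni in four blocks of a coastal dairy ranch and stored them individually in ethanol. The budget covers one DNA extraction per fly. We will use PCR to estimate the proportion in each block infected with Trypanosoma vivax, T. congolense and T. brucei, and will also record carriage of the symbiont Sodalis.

We will extract only the head with its proboscis, removed with a fresh blade. Whole flies would inflate prevalence, because swallowed trypanosome DNA reportedly lasts up to eight days in abdomens but only 24 hours in heads. Each extract will be screened for all four organisms, including T. brucei, which appears in heads far more often than salivary gland dissections suggest. Head positivity will be reported as a proxy that misses midgut-only infections. Since the clearance times are preliminary, bodies will be stored separately for a later paired comparison.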